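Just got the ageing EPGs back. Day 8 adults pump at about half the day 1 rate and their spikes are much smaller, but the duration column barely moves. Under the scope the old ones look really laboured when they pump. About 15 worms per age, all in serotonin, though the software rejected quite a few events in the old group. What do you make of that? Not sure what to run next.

The slower rate and smaller spikes fit normal pharyngeal ageing, but I wouldn't trust the flat duration yet. The software may be rejecting the weakest, longest pumps. It could also be real, because EPG duration measures electrical timing, and deteriorating muscle can move sluggishly during a normal action potential.

I'd work in this order:

1. Hand-score about 30 consecutive pumps from five worms per age, including rejected events. If the old worms' durations lengthen, adjust the detection thresholds and duration limits and reanalyse both ages. Compare distributions as well as per-worm medians. Where visible, also mark the small r spike after R, since E to R ends at corpus repolarisation and can miss prolonged terminal bulb contraction. Evidence for this is mixed, so check it on video, especially as r may be lost in old worms' traces.
2. Film 15 to 20 worms at days 1, 5 and 8, at 60 fps or faster, ideally during EPG recording. Measure grinder travel, contraction time and relaxation time from kymographs. Slow or shallow movement with normal timing of both R and r points to a mechanical defect.
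3. Repeat on food without serotonin, which shortens pumps and could compress an age difference. If the rates remain very different, compare pumps with similar preceding intervals.
4. If timing is normal by both methods, give them fluorescent beads for 10 to 15 minutes to see whether the laboured pumps move less food.

Be cautious about interpreting amplitude, since it depends on how the worm seals the channel and body size changes with age. Stagger your cohorts so that all ages are recorded in the same session.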